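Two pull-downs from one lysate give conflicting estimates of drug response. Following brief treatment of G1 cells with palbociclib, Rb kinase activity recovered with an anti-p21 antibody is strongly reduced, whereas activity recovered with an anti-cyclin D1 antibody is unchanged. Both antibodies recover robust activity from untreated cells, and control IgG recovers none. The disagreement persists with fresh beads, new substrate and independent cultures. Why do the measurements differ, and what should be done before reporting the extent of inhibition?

Most likely, the antibodies recover different pools of CDK4, and palbociclib affects them differently. CDK4 helps activate its own p21-bound complexes by phosphorylating p21 at S130, which favors CDK4 T172 phosphorylation. Brief treatment can therefore leave p21-bound CDK4 less phosphorylated and less active, even after washing. The cyclin D1 antibody recovers the kinase with or without p21, and its T172 phosphorylation can hold steady, apparently because the active kinase is now p21-free. That kinase works normally on the beads because palbociclib is reversible and is lost during lysis and washing. Neither result directly measures inhibition in the cell, and unchanged cyclin D1 activity is no reason to raise the dose.

The drug may also weaken p21 binding, so that the p21 pull-down brings down less kinase. Active p27-cyclin D1-CDK4 complexes are relatively insensitive to palbociclib and could contribute to the cyclin D1 signal. The p21 antibody also recovers CDK2 complexes, so its Rb kinase activity cannot automatically be assigned to CDK4.

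The quickest test is to split each pull-down between a kinase assay and a blot for CDK4, CDK6, CDK2, cyclin D1, p21 and p27, with inputs and supernatants alongside. If CDK4 falls in step with activity while p21 recovery holds steady, dissociation explains the loss. If p21 itself falls, check the input for reduced abundance. Also compare the T172-phosphorylated fraction of CDK4 in each pull-down on 2D gels, where it is the most acidic form. The shift to p21-free kinase is uncertain, so check it by depleting p21 and precipitating cyclin D1 from the supernatant, where the activity from treated cells should remain.

Next, add palbociclib directly to washed pull-downs from both treated and untreated cells, from about 1 nM to 3 µM, at fixed ATP and within the linear reaction time. Inhibition of the cyclin D1 sample from treated cells supports washout. Persistent activity suggests a resistant pool, which you can test by depleting p27 first. Include recombinant cyclin D1-CDK4 as a sensitive control.

For the extent of inhibition in cells, measure phospho-Rb (S780 or S807/811) relative to total Rb in matched G1 cultures lysed directly in SDS buffer, across doses and in three independent experiments. Keep treatment short to limit secondary effects on CDK2. Report the pull-downs separately as p21-associated and cyclin D1-associated activity, each with its CDK4 recovery, and do not average them.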